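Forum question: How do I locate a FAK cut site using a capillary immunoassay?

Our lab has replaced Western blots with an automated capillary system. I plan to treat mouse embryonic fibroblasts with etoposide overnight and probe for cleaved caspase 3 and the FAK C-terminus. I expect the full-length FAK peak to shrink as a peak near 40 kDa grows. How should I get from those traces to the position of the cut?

Best answer: People usually estimate the site from the small peak's size and mutate nearby aspartates, but that assumes there was a cut. In etoposide-treated fibroblasts, the 40 kDa species is FRNK, a protein matching FAK's C-terminus that is newly made from its own transcript. Your antibody detects both, in a capillary as on a membrane. First treat cells that lack FAK but retain the internal transcription unit, such as Fak exon 15 knockouts. If the peak still appears, it cannot be a fragment, so drop the mapping and run RT-PCR for FRNK's unique noncoding exon.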